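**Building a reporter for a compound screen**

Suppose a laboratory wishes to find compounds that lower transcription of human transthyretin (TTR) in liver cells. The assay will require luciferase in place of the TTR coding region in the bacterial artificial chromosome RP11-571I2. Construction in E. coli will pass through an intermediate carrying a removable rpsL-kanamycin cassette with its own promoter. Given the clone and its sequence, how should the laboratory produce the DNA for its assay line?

The assay depends on first securing a stable intermediate. At TTR in RP11-571I2, a cassette designed to oppose the gene provides one, and the intuitive same-direction design does not, though the explanation is uncertain. Therefore, build the targeting fragment with its kanamycin end toward the TTR promoter. Verify both junctions by PCR, retransform into a streptomycin-resistant host, and confirm the restriction pattern and streptomycin sensitivity after regrowth. Then exchange the cassette for luciferase reading in the gene's direction, verify the product by digest and sequencing, and use it to make the assay line.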